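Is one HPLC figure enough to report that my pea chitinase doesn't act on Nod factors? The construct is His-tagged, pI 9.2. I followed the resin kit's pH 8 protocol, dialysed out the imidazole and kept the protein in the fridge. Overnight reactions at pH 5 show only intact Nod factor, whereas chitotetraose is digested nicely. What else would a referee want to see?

What stands out is that pI of 9.2, paired with pH 8 extraction and an assay run solely at pH 5. A basic chitinase treated that way can pass the chitin control and still give a false negative on Nod factors. As a referee, I'd request this repeat:

1. Lyse cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole. Raise imidazole to 20 mM for washing and 600 mM for elution, holding pH 7.5 throughout.
2. Mix the eluate 1:1 with glycerol right away and neutralise to pH 7.0 with 500 mM sodium acetate, pH 4.0. Expect about 0.47 volumes, but check on protein-free buffer.
3. Use it fresh and undialysed. A large dilution takes care of the imidazole.
4. Incubate 0.25 µg/mL enzyme with 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, at 37 °C for 12 hours. Treat an empty-vector preparation identically.
5. Extract with n-butanol, rerun your HPLC and verify new peaks by mass.

Adopt the whole package, as nobody has isolated the crucial change. It has only been shown for one enzyme, so also compare pH 5, 6 and 7 if yours stays silent.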